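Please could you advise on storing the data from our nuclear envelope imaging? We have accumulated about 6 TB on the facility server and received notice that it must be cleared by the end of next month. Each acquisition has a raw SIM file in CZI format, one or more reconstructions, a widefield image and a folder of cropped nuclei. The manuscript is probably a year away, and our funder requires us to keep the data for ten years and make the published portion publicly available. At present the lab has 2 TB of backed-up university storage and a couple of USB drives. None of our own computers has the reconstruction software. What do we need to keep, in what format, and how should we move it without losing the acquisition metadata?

Keep every usable raw CZI unchanged, and ask university IT now for archive storage covering ten years, with room to grow to about 10 TB. The CZIs contain the acquisition metadata, which ordinary copying preserves but exporting can lose.

1. Sort the files by type and size. Keep the raw data and the reconstruction used for analysis, since you cannot regenerate it yourselves. Trial reconstructions can go, as can widefield images calculated from the raw data. Keep separately acquired widefield images and the crops, which are usually small.

2. Finish any outstanding reconstructions before the deadline. Save the settings, software version, channel alignment and any measured PSF or OTF files, and ask whether you can return to reprocess for reviewers.

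3. Preserve the folder structure and filenames. Add a spreadsheet linking each acquisition to its strain, condition, replicate and preparation, along with your scripts and crop coordinates.

4. Copy with Globus, rsync or robocopy over a wired connection. At gigabit speed, 6 TB takes most of a day at best, so allow a week.

5. Make two copies in separate locations, and compare checksums against the originals before deleting anything. Open a sample in Fiji with Bio-Formats or the free ZEN lite to check pixel size, z spacing and channels. Neither needs the reconstruction licence.

6. Use your backed-up 2 TB for crops, results and the reconstructions you are working on. Treat the USB drives as extra copies only.

7. At submission, deposit the raw and processed images behind the paper in the BioImage Archive, which is free. Include OME-TIFF copies of the processed images for long-term readability.

If the archive will not be ready in time, buy two external drives of at least 10 TB, put a verified copy on each and keep them in different buildings until it is. Check whether your grant covers storage, and when the ten years start, since that may be publication or the project's end.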